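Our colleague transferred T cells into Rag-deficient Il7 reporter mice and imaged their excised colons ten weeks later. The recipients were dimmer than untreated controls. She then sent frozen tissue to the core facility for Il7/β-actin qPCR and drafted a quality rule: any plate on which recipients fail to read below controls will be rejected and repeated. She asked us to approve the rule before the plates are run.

The rule could reject correct plates, because these recipients may well have higher Il7/β-actin.

Light reflects the number of producing cells multiplied by their promoter activity. Without T cells, surplus IL-7 expands the epithelium that makes it, and transfer reverses that expansion, dimming the colon. In qPCR, the lost epithelium takes both Il7 and β-actin RNA with it, so the loss largely cancels. Meanwhile, T cells consume IL-7 and apparently relieve the receptor-dependent repression of its gene. A modest rise is therefore plausible.

She should accept plates on amplification efficiency, replicate agreement and clean negative controls. To check agreement with imaging, she should estimate producer number from sections and colon dimensions, then divide the fold change in light by the fold change in producers. That quotient should move in the same direction as qPCR.

Results differ between laboratories, so she needs to make this check before assuming a rise. She should also inspect the sections for colitis, since leukocyte RNA can pull the ratio down.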